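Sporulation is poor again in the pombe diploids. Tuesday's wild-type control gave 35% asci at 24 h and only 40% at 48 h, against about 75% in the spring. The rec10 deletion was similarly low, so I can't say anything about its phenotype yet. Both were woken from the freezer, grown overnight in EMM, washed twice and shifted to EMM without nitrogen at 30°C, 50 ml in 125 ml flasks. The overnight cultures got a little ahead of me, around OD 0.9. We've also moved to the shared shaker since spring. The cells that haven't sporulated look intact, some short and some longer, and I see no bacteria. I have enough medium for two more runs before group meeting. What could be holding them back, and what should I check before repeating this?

My best bet is that the cultures contain cells that can no longer sporulate, since a plateau suggests more than slow progress. These diploids readily sporulate in dense EMM cultures or stocks, producing haploids, and also throw off diploids homozygous at the mating-type locus. Next I'd suspect the late-log preculture, then poor aeration or excess heat in the shared shaker.

Before using more medium, streak both stocks on YE with phloxin B, where diploids are darker pink. Patch a dozen colonies onto malt extract at 25°C and check by iodine and microscopy after two or three days. Many negative patches implicate the stocks, while uniformly good sporulation points to culture conditions. Meanwhile, leave a thermometer in a flask of water in the shaker, because sporulation suffers above 30°C.

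For the first run, use verified colonies, maintaining adenine selection if they carry complementing ade6 alleles. Set up several overnight dilutions and shift whichever is at OD 0.3 to 0.5. Use 50 ml in 250 ml flasks at about 200 rpm and 28°C, and put some of the wild type in another shaker for comparison.

Save the second run for the rec10 comparison once wild type is back near 75%. If few colonies sporulate well, remake the diploids from their haploid parents and freeze them straight from log phase. If nonsporulating cells keep returning, mating-type switching may be responsible, so consider rebuilding later from nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with a different antibiotic marker linked to each allele so you can select for both.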